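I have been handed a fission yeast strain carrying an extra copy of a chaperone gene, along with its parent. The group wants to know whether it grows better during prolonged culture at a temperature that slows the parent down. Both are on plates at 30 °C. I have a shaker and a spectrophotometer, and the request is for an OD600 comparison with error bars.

Ordinarily I would run one hot growth curve, but cells fresh from 30 °C might show no advantage for a couple of days even if one exists. I need to book the shaker for a week. I will keep replicate lineages of both strains hot, measure them every 24 hours, and reseed fresh medium at OD600 0.1, for about seven rounds. Once the daily endpoints stop drifting, I will compare those. The evidence for this delay is slim and comes from budding yeast, so my own day-by-day plot must tell me when these cultures have settled.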